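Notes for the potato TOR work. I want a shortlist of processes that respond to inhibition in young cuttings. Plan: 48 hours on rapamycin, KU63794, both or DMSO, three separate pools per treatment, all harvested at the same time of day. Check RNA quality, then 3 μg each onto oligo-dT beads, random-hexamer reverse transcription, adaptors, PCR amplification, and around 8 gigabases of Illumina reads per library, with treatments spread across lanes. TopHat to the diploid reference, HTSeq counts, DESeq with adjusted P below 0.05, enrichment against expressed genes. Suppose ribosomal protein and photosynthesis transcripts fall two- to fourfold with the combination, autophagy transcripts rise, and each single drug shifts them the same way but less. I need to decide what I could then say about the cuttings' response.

I could say that 48 hours of TOR inhibitor treatment shifts the cuttings' transcript profile away from ribosome production and photosynthesis and towards autophagy, most strongly with both drugs together. Those three processes would make the shortlist, provided they come through the planned enrichment test.

Could library preparation or mapping have produced the pattern? Oligo-dT capture, hexamer priming and PCR all favour some transcripts, and reads from divergent potato alleles can map less well to the diploid reference. But I am comparing each gene with itself, in the same plant material and through the same protocol, so those biases largely cancel. To create these changes, a bias would have to track treatment across three separate pools and move whole functional groups two- to fourfold. With RNA quality checked, equal input and treatments spread across lanes, there is no good reason to expect that. A common harvest time also keeps daily rhythms from explaining the photosynthesis result.

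The biology fits as well. TOR promotes growth and restrains autophagy, and two inhibitors that act on it differently would be giving the same direction of response, with a larger effect in combination as expected from fuller inhibition.

I'll rank the processes by enrichment and consistency across treatments, list the contributing genes with fold changes and adjusted P values, and describe the findings as changes in relative transcript abundance at 48 hours.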